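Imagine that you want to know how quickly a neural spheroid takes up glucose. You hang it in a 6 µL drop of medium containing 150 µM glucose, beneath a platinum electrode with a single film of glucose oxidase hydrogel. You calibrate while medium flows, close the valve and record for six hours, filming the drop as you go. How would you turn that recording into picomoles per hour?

Remember that the platinum detects hydrogen peroxide made by the enzyme. Close the valve, and escaping peroxide stays in the drop for hours, adding current. Even with no spheroid, and with evaporation accounted for, the signal grows by roughly half. Your calibration calls that glucose, so you underestimate uptake.

The most important step comes first. Run tissue-free drops at the same volume, concentration and duration, each with a second electrode whose hydrogel lacks enzyme. Keep these controls in every run. If that electrode showed very little, and evaporation-corrected glucose came out right, I would happily use the calibration directly.

With substantial peroxide, I would start by treating it as a second species. Calibrate under flow again afterward to track lost sensitivity. From your film, fit V(t) = V0 − E·t, where E is the evaporation rate. Subtract background from the current to get I, and calculate y = I·V(t)/V0. Assuming good mixing, a linear sensor and first-order uptake, fit

y = a·exp(−kP·t) + c·exp(−k·t).

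Here kP is peroxide clearance and k is glucose depletion. I would call the faster one k, though a peroxide-only drop decaying at that rate would make me think again, bearing in mind that tissue may alter clearance. A trace that rises at first can yield complex exponents. Those cannot separate the two processes, so set such fits aside.

Next, remove the enzyme's share. If the coating collects half its peroxide, kE ≈ S/(F·V0), with S the calibration slope and F Faraday's constant. The tissue's share is kS = k − kE. Starting from C0, glucose is C(t) = C0·exp(−k·t)·V0/V(t), and uptake is kS·C(t)·V(t). With rates per hour, micromolar and microliters, you get picomoles per hour.

Larger spheroids make the current drop sooner, in all likelihood through greater consumption. Finding equal glucose left around large and small ones would turn me toward diffusion delays or peroxide scavenging. So harvest tissue drops at a few times and assay them. Where model and assay part ways, report the assay.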